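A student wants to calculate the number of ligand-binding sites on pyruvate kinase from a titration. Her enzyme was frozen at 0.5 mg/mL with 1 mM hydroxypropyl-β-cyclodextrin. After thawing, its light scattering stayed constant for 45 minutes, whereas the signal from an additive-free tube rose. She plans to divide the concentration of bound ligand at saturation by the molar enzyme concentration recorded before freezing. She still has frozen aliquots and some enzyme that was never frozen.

Question 1. What would a quick division get wrong?

Answer. It could give far too few sites per molecule, by counting precipitated enzyme as available. Freezing damage occurs before the trace begins, and the biggest particles supply most of the signal. If the additive simply halts their growth, scattering stays constant even when almost everything is insoluble. The dose settles nothing either. Around 1 mM or less helps some proteins, while others need tens of times more.

Question 2. How should she obtain a concentration she can use?

Answer. Above all, she should centrifuge a thawed aliquot and compare its supernatant absorbance, A, with that of never-frozen enzyme, A₀. The precipitated fraction is 1 − A/A₀, and the soluble concentration is 0.5 mg/mL multiplied by A/A₀. A benchtop spin may remove less aggregate than an ultracentrifuge and so overstate recovery.

If enzyme is missing, she should freeze a series from well under 1 mM to tens or hundreds of millimolar, perhaps including sorbitol and trehalose. Polysorbate 80, if tried, belongs around 0.2–0.8 mM. She should adopt a condition with zero loss and titrate that material.

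Question 3. What else should she examine before reporting the number of sites?

Answer. She can screen aggregate growth by fitting initial rates to v/v₀ = 1/[1 + (L/L₅₀)^h], where v₀ is the rate without additive, L is dose and h is steepness. L₅₀ halves the rate but is not a protective dose. She should also look at radii from the first reading, where a motionless peak near a micron reveals existing aggregates. Number-weighted plots can look healthy despite them.

Finally, she should check the oligomer by sedimentation velocity and folding by calorimetry or circular dichroism. Soluble enzyme may form small non-native associates, and concentrated cyclodextrin can destabilize some proteins. These checks do not establish function, so she should titrate never-frozen enzyme alongside.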